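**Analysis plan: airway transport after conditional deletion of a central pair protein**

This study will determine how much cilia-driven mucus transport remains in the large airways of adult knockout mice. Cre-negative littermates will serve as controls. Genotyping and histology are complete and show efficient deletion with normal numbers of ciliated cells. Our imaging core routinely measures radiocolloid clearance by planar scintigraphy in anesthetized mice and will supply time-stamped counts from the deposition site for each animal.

**Primary endpoint.** The endpoint will be the initial clearance rate immediately after euthanasia. The core's routine scan is unsuitable because quiet expiration can maintain around 80% of control clearance when cilia are immotile. After death, such clearance essentially disappears, while normal clearance largely continues.

**Acquisition.** Mice will receive a ketamine/xylazine overdose before tracer delivery. Work will begin as soon as death is confirmed, with a uniform delay and intact airways. Bodies will remain horizontal at 37°C. After placing subcutaneous radioactive alignment markers, the operator will slowly deposit approximately 150 nL of technetium-99m sulfur colloid (10 µCi) near the tracheal bifurcation. A 15-minute recording excluding the stomach will start within about 30 seconds.

**Calculation.** Percent cleared will equal 100 × (1 − remaining counts/initial counts). Each animal's slope will be fitted over the first five minutes, provided control curves confirm that window. Retained transport will equal 100 × mean knockout slope/mean control slope, reported with a confidence interval. No airflow background will be subtracted from any data, because its contribution is small with functional cilia and dominant without them.

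**Validation.** Because findings are inconsistent across laboratories, a local pilot must show that euthanized controls clear near their live rate, typically 8–11% per minute depending on site, and that euthanized mice with known immotility clear almost nothing. Low control rates will trigger a review of warming, timing and cannulation.

**Sample size.** Calculations will use the pilot variance. Complete immotility predicts a deficit approaching 100% after euthanasia, compared with only about 20% during breathing.

**Secondary endpoint.** Total clearance will be measured in a separate breathing cohort, with anesthetic and posture standardized and each animal's respiratory rate recorded.

**Interpretation.** Conclusions will be restricted to proximal airways. Intermediate rates will not be treated as proportional measures of ciliary function.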